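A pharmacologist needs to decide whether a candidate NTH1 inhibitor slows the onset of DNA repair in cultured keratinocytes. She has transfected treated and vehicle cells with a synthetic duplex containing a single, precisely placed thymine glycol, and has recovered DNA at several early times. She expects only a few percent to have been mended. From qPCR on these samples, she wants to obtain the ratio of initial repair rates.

First, make the test primer end one nucleotide past the lesion, and extend it with non-proofreading Taq. For damage at template position n, numbered 5′ to 3′, the primer's penultimate A faces n and its last base pairs with n−1.

To see why, let r be the repaired fraction and b the relative signal from a damaged strand. Both populations amplify, so the apparent fraction is

f = r + b(1 − r).

Thymine glycol blocks Taq incompletely. A primer stopping several bases short can leave b around one in twenty, rivaling the early repair she seeks. The overlapping primer delays damaged strands by five or six cycles, bringing b near one in fifty. The terminal pair may behave like a mismatch, although that is untested. Proofreading enzymes leave about one cycle, making b roughly half.

The placement rests on one sequence context. Counting the lesion as 0, screen ends from −1 through +2 on pure damaged and undamaged DNA, and keep the widest gap with efficient control amplification.

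Reduce b further with ten touchdown cycles from 64 to 60 °C, followed by thirty at 60 °C. If needed, make only the 3′ base a locked nucleic acid, accepting slower amplification. Titrate input between 1 attomole and 1 femtomole. Ensure that the complementary strand cannot amplify, for example through a blocked 3′ end and no site for the other primer.

A lesion-free reference amplicon on the same molecule cancels differences in recovery: ΔCt = Ct(test) − Ct(reference). Subtract the ΔCt of an undamaged control processed alongside to obtain ΔΔCt. Near-perfect doubling gives f = 2^(−ΔΔCt). Measure b likewise on untreated damaged substrate, then rearrange:

r = (f − b)/(1 − b).

Verify that known mixtures resolve a few percent repair and that NTH1 knockdown lowers it. Finally, fit the initial linear rise of r and divide the inhibitor slope by the vehicle slope. Compare within a cell passage, since passages can differ by several cycles. The ratio describes recovered synthetic DNA rather than chromatin.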